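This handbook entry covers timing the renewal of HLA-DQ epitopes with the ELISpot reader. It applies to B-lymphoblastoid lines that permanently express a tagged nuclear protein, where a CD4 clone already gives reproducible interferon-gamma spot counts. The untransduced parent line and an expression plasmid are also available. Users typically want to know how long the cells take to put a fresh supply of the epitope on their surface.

Most people would transfect the parent line and wait for spots. That also times antigen accumulation, which can add days. Acid-strip the established line instead.

1. Wash in PBS, then hold cells on ice for 20 minutes in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1. This long exposure can abolish class II recognition as well as class I, so neither is a resistant control.
2. Add excess complete medium and wash several times, so that cells survive to present again.
3. Reculture beside untreated cells. Collect both at once, during the first day and over several more, to capture the whole recovery.
4. Fix each collection for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine, and wash. Otherwise renewal continues on the plate.
5. Titrate peptide and T cells, because saturated wells hide losses.
6. Subtract parent-line spots from both counts, then divide stripped by untreated. Adjust the exposure unless this starts near zero.
7. Check viability and peptide-pulsed stripped cells for damage. Few epitopes have been tested, so validate yours.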